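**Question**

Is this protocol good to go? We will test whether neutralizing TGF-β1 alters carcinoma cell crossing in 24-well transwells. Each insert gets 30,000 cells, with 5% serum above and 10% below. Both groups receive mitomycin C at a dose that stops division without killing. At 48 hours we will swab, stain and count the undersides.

**Best answer**

Proliferation is the usual objection, but your mitomycin covers it.

I'd look instead at a readout that recovers only part of the population. When a treatment alters which part is recoverable, real effects can vanish. Fibres that badly damage lungs, for instance, can yield unimpressive immune cell counts in a lung wash, possibly because congested regions release few cells.

Your stain recovers only cells that keep their hold, so it will underestimate crossing and could make an active antibody look useless.

Cells cross and then detach in long assays with serum on top, and TGF-β1 neutralization can increase this while underside counts stay flat. Add the lower wells to your protocol. Count viable cells in their medium, fix the floors with 70% ethanol, wash gently twice with PBS, and count eight random fields. Scale each surface by its area, and report attached, detached and total cells.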